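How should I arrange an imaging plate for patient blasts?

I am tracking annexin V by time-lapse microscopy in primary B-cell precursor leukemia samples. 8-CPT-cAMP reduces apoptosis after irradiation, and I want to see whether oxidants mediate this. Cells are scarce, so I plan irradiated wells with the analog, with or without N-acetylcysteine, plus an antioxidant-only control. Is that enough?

Use 100 μM ascorbate as your antioxidant, and reserve unirradiated wells for ascorbate plus analog. N-acetylcysteine and 8-CPT-cAMP jointly kill these blasts without radiation, seemingly regardless of scavenging. Your movies would suggest that protection needs oxidants while the antioxidant-only control stayed healthy.

For each patient, image vehicle, each agent and their combination, both irradiated and unirradiated. If the unirradiated combination accumulates clearly more annexin-positive cells than either agent, replace the scavenger, because subtracting that curve cannot fix it. Interpret protection only after this check passes and you have verified that ROS fall.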